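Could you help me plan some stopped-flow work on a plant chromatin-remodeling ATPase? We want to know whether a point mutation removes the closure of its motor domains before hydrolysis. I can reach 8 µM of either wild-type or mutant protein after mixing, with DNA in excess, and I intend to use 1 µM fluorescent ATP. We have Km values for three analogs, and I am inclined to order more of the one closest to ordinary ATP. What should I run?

Order the three diphosphates first, because their affinities should decide your purchase. A product that leaves the protein loses its extra fluorescence. When closure limits cleavage and release, that loss runs at the same rate as any rise from closure and can erase or reverse it. A mutant that merely holds its product less tightly could therefore look unable to close. Km will not warn you.

For both proteins on DNA, record binding at several concentrations of each diphosphate. The line kobs = kon[diphosphate] + koff gives Kd = koff/kon. Intercepts are unreliable, so also obtain koff by displacement with unlabeled ADP.

Next, estimate the share of product that stays bound, [E]/([E] + Kd). At your 8 µM, you need a Kd near 0.9 µM to keep nine-tenths, and a Kd of 8 µM keeps only half. A fast off-rate is fine if rebinding maintains occupancy.

Pick the label with the highest retention across both proteins, provided they hydrolyze its triphosphate and bind it several times faster than the next step. Keep the DNA saturating and the protein at its maximum. Your eightfold excess clears the four- to fivefold minimum. Alongside each reaction, run the diphosphate in place of the triphosphate, since an equal final signal supports ending in that product complex.

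Then collect quench-flow and phosphate biosensor time courses. Agreement with the slow fluorescence rate cannot tell you whether closure or cleavage sets the pace. For that, use ATPγS bearing the same fluorophore, after confirming that it stays essentially intact throughout the recording. If the phase remains, it supports a change before hydrolysis. Make sure its rate levels off as protein increases and that a single isomer of the label still shows it.

Should the mutant retain none of the products, fit release explicitly and do not call a flat trace a closure defect. Labels may also sense different motions, so compare the proteins with the same analog and report the rates as specific to it.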